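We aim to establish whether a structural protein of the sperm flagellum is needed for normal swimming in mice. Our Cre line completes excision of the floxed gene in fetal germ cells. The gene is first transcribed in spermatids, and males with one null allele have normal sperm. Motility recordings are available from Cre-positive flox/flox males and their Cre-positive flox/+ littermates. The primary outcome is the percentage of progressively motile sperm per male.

The flox/+ littermates will serve as controls. Induced heterozygotes can show partial loss when one allele's protein is destroyed after incorporation into a structure, although reports are mixed and such designs need their own check against uninduced animals. Here, excision precedes any synthesis of the protein. The control flagella are therefore built entirely from subunits that stay intact, just as in null/+ males. We will confirm that control motility lies within the colony's usual range and compare the two genotypes by Mann-Whitney test, treating each male as one observation.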